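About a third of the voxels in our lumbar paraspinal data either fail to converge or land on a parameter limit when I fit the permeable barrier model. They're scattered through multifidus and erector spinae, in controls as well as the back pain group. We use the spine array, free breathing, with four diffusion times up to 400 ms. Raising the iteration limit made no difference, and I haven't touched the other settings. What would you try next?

I'd constrain the fit first, because four diffusion times barely support three free parameters in noisy voxels. Check the units, bounds and D0 setting. Fixing D0 at long-time axial diffusivity probably sets it too high, driving the membrane time τ to its lower limit and shrinking diameters.

The quickest test is to freely fit the median radial diffusivity from an eroded mask of each muscle. If that curve falls smoothly and fits well, use these fits to calibrate D0 as a fraction of axial diffusivity (about 0.9 in healthy legs, but backs may differ). Fix it there, constrain τ around the regional values, and try several starting points or a grid search. Permeability then mostly reflects your constraints, so compare only diameters. Denoise the raw images and check SNR at 400 ms, aiming for at least 25 at low b.

If the curve is erratic, look for patchy dropouts from breathing or twitches, and reject those measurements before fitting the tensors. If failures follow fatty streaks, exclude those voxels, ideally with a Dixon map, since residual fat lowers diffusivity. A smooth curve that still won't fit calls for checking that the b-matrix includes the imaging gradients.

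Should voxelwise fitting remain unstable, report per-muscle fits, which are enough for a group comparison. Don't just average the surviving voxels, as they are a biased sample. For future scans, use thicker slices, an anterior saturation band and one or two more diffusion times.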